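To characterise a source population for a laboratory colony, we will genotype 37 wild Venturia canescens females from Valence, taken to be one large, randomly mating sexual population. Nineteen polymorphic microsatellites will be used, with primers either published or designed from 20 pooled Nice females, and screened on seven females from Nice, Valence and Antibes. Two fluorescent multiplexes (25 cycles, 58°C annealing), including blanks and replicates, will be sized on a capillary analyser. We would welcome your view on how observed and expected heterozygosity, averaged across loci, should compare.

Although Venturia canescens is haplodiploid, its females are diploid, so random mating should give Hardy–Weinberg genotype proportions among them. The question is whether anything in the markers or the sample would appreciably separate observed from expected heterozygosity.

Null alleles could do so, because a primer-site mismatch makes a heterozygote look homozygous, and a screen of seven females would not reveal every such variant. However, Nice and Valence are in the same region, and the screen included Valence material. As a rough estimate, a null at frequency 0.1 produces an 18% heterozygote deficit at its locus. Two such loci among nineteen would lower the overall ratio by only about 2%, which is within sampling error for 37 females. A deficit of 10% would require nulls that common at about half the loci, which is unlikely with screened primers from the same species.

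The species also has parthenogenetic lineages that coexist with sexual ones in southern France, and including many of these females would distort genotype proportions. The sample is taken to be sexual, however, and nothing given contradicts that. Such females should also stand out in the data as repeated or unusually homozygous multilocus genotypes. Complementary sex determination, meanwhile, forces females to be heterozygous at the sex locus, but this affects only closely linked markers and should barely move the average.

Mean observed heterozygosity should therefore be approximately equal to mean expected heterozygosity, probably within a few hundredths, with a multilocus FIS near zero. The unbiased estimator of expected heterozygosity is appropriate, correcting here by a factor of 74/73. One or two loci may show deficits that merit inspection for nulls, without changing that overall agreement.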